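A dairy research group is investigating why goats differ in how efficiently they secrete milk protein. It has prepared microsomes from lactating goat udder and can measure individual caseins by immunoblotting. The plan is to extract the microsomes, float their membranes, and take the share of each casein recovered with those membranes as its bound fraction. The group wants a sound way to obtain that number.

These microsomes are filled with aggregating caseins, so opening them need not empty them. Let B be the bound amount of a casein, L its luminal amount, and r the share of L that survives extraction and floats. Assuming full recovery of bound protein, the measured fraction is

F = (B + rL) / (B + L).

When L is large, even a small r matters, and F is positive with no binding at all. Carbonate at pH 11.2 leaves r above zero in casein-filled organelles, despite saponin, DTT and 1 M KCl. Flotation cannot remove a residue that itself floats.

We must therefore shrink r while preserving B. Open the vesicles with 0.1% saponin and dissociate micelles with 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. Allow 30 minutes at 4°C before pelleting, washing and flotation. Raising Tween 20 to 1% would erode B for αs1-casein.

This choice rests on qualitative rat evidence. Before trusting F in goats, establish that calnexin floats and soluble protein disulfide isomerase is essentially all released.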